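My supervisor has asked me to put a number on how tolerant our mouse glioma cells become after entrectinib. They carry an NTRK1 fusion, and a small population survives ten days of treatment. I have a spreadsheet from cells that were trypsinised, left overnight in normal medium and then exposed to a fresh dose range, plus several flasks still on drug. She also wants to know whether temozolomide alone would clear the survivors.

The natural first move is to divide by the vehicle wells and fit an IC50, perhaps adding growth-rate correction because survivors grow slowly. Both calculations assume that my vehicle cells have a working TRKA kinase. A night in normal medium does not prove that. If leftover inhibition cut their signal by a quarter, a real 60% viability would appear as 80%. The temozolomide test could likewise be a combination without my knowing.

My next instinct is a three-week rest, but by then the cells might have reverted. I need to see when the kinase comes back.

First, I will replate some flasks exactly as before and make lysates immediately, after 1, 3, 7 and 15 days, and whenever plates are dosed or read. Each blot gets parental cells and survivors that never left entrectinib. Taking r as phosphorylated over total TRKA fusion protein, I get recovery from (r_replated − r_on-drug)/(r_parental − r_on-drug). Everything else depends on this measurement. ERK or AKT could rebound through other receptors and fool me.

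Second, I will check how many days parental cells need to respond properly. If they never reach half inhibition, I will run longer or quote IC30.

Third, I will generate curves for parental, on-drug, overnight-replated and earliest-recovered cells. I want counts at dosing so that I can show net gain or loss beside relative viability, and I will use caspase activity adjusted for viability as a second view of tolerance.

Finally, recovered cells get temozolomide with and without entrectinib, while I confirm that they remain tolerant. Killing without entrectinib would suggest that TRKA blockade is unnecessary. Losing sensitivity and tolerance together would leave me without an answer.

I am extrapolating from slim evidence on another drug, and entrectinib may clear quickly here. For today, I will mark the spreadsheet "rechallenged one day after washout; TRKA may still have been inhibited."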